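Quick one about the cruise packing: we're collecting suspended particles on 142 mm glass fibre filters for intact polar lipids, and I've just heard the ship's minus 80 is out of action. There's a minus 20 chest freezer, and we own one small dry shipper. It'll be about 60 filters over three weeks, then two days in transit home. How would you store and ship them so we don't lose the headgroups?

I'd keep the filters in the minus 20 and use the dry shipper for the journey home, provided it will still be cold by then. Three weeks at a steady minus 20 is generally fine for intact polar lipids. The main risk is thawing, which lets enzymes remove headgroups quickly.

As each filter comes off, draw off the remaining water, fold it sample side inward, wrap it in combusted foil and freeze it immediately in a labelled bag. If there is liquid nitrogen aboard, flash freeze it first. Store the packets at the bottom of the chest among frozen gel packs, with a temperature logger, and ask for a circuit that stays powered in port. Treat two or three blank filters the same way.

Before sailing, test the shipper's capacity with dummy packets, because 60 folded filters may well not fit. Also charge it fully and weigh it daily for a few days to estimate its hold time. Many small ones last only one to three weeks, so you will probably need to arrange a recharge aboard or at the port. If you can keep it charged throughout, put your most valuable filters in from the start, particularly those for phospholipids, which tend to degrade faster than glycolipids.

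For any overflow, or the whole set if you can't get nitrogen, order 10 to 15 kg of dry ice to meet the ship. In a thick, vented foam box, that should cover two days plus a delay. It needs declaring for air freight, and passenger baggage is limited to 2.5 kg. A properly drained dry shipper can usually fly, but clear it with the carrier. Failing both, use a tightly filled cooler with packs designed to hold minus 20, since ordinary ones soon warm to around zero.

Ship early in the week, and have someone ready to move everything into the minus 80 on arrival.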